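In surface-enhanced Raman scattering (SERS), more analyte sometimes gives less signal. When the cationic compound berberine is added to hydroxylamine-reduced silver colloid in water, with no separate aggregating agent, the signal peaks near 1 µM. It is weaker at 0.5 and 5 µM and sits on a low plateau from 10 to 100 µM. The curve has a similar shape with 532, 785 and 1064 nm excitation. Adding plenty of analyte therefore loses signal, and one intensity can correspond to two concentrations.

The cause is unsettled. Aggregation changes with dose, and one possible explanation is that the aggregates formed near 1 µM enhance best. Alternatively, excess berberine may pack onto the surface in ways that alter the hotspots.

For the strongest berberine signal on this colloid, use about 1 µM rather than 10 µM or more. A working recipe is one volume of 20 µM berberine chloride in nineteen volumes of colloid (23 nm particles, about 1 mM silver), measured immediately at 785 nm.

In any colloid SERS work, scan the analyte concentration before settling on a dose. For berberine, 0.1, 0.5, 1, 5, 10 and 100 µM reveal the peak. Compare the area of one resolved band, such as 1242–1308 cm⁻¹. Use one colloid batch, and keep the time after mixing equal, because over a day the berberine signal fades by different amounts at different concentrations.

Choose by the SERS signal itself. A monolayer calculation can miss the peak. The aggregate extinction band near 700 nm is not an established predictor: it is distinct at 10 µM but not at 100 µM, yet both give similar signals.

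This colloid reportedly does not show the peak in some other SERS work. With the setup above, expect no berberine signal at 0.1 µM, although the same type of colloid reportedly responds linearly from 0.05 to 0.5 µM at 633 nm. Whether the peak occurs with other cationic analytes, with added salt or in real sample matrices is not established, so scan in those cases too.

For an unknown or unexpectedly weak sample, make closely spaced dilutions and add each to fresh colloid in the same proportion. A single large dilution can step over the peak and look like an ordinary fall. If the signal falls steadily from the first step, calibrate in that range. If it rises or stays flat, map the curve before choosing a dose, rejecting the colloid or reporting a concentration.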